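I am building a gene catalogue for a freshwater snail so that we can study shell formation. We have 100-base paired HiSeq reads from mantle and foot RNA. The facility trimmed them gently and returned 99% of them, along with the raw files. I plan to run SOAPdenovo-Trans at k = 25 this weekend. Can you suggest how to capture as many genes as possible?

Your 99% retention is a warning with SOAPdenovo-Trans at that k, because such mild cleaning can cost half the BUSCO genes you would otherwise recover. Trinity and Trans-ABySS would benefit slightly from it. Return to the raw files, apply Rcorrector, and use Trimmomatic to clip adapters before SLIDINGWINDOW:4:15 and MINLEN:30, even if only about three quarters survive. With that input, k = 21 or multiple k-mers can reach or exceed Trinity's completeness, so compare them. The trimming evidence comes from plants, so score both trims with BUSCO on your snail.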